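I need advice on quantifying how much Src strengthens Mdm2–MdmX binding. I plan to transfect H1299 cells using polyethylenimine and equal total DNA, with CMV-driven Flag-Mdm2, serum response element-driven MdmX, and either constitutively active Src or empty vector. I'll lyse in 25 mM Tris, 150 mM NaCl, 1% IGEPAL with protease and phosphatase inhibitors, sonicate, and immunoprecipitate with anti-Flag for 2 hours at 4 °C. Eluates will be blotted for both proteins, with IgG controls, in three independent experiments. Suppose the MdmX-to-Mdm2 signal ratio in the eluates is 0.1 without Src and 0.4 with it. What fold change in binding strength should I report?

Your eluate ratio depends on both the affinity of the interaction and how much MdmX is available, so it matters whether Src changes that supply. Here it has a direct way to do so. Active Src stimulates serum response elements through Ras–ERK and Rho signalling to SRF and its cofactors, and that element drives your MdmX construct. CMV-driven Mdm2 may respond too, but there is no reason for it to rise in proportion.

Dividing by precipitated Mdm2 corrects for bait recovery, but not for extra MdmX. Below saturation, roughly four times more free MdmX could give your entire result with unchanged affinity, and severalfold induction is quite plausible for this promoter. Serum in the medium may narrow the difference, but you cannot count on that. Equal DNA and clean IgG controls would not reveal the problem, and you plan to blot only eluates.

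You should therefore report no fold change in binding strength from these data. You can say that four times more MdmX signal was recovered per unit of Mdm2, with increased MdmX expression likely to explain some or all of it. Move MdmX to a promoter that you have checked is insensitive to Src, blot both proteins in the inputs, and titrate the plasmids to compare recovery at matched levels, including kinase-dead Src. Simply dividing by input is only approximate because binding saturates. Enrichment that persists at matched inputs would support stronger association, while a true affinity change needs a binding titration.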